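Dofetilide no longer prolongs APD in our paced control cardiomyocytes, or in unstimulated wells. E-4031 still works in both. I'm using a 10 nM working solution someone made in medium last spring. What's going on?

The old working solution is by far the likeliest problem. After months at 10 nM in medium, dofetilide may have degraded or adsorbed to the tube, and you can't verify what went in originally. E-4031 blocks the same channel and still works, so the cells have IKr and your assay can detect its block.

Discard it and make a 10 mM stock from powder in dry DMSO (4.42 mg/mL), stored as single-use aliquots at -20 °C. On the day, dilute serially in DMSO to 1,000 times each final concentration, then 1:1,000 into warm recording solution.

Test 3, 10, 30 and 100 nM, allowing 10 to 15 minutes each, alongside 0.1% DMSO and your usual E-4031 in separate wells. Use paced cells so that rate changes don't confuse the result. Expect prolongation by about 10 nM, often with early afterdepolarisations or loss of capture at higher doses. If you see that, you're done.

If the fresh solution disappoints too, check these in order:

1. The final concentration may be too low. If 10 nM is what's in the tube and you dilute it again into the well, the cells may get 1 nM or less. Recalculate for the actual well volume.
2. Exposure may be too short, because block develops slowly at low concentrations. Follow APD for 20 to 30 minutes until it plateaus.
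3. Drug may be lost to tubing or PDMS, or partly bound by serum proteins. A response only at higher doses would fit this. Try adding it directly to the bath in protein-free Tyrode's.
4. The powder or parent stock may be bad. If 100 nM added directly does nothing, borrow a working aliquot or buy a new lot.

You can use E-4031 as your IKr blocker in the meantime. Flag any experiments that used the old solution, including those where it seemed to work, since the true dose is unknown. Replace or thoroughly wash the tubing afterwards, because both drugs can carry over.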